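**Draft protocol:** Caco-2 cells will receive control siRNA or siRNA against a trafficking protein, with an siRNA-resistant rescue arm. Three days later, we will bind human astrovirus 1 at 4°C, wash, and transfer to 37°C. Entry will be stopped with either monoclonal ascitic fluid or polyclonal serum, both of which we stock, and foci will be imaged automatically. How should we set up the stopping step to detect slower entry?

**Comments:** Off-target silencing is the familiar concern, and the rescue arm addresses it.

Less obviously, the draft treats two ways of ending a process as interchangeable. When completion means surviving a treatment, changing that treatment can move the apparent finish. An interval suited to your monoclonal could leave too few foci with serum, concealing a delay, while mixing reagents between arms could invent one.

Expect half-escape near one hour with a monoclonal and two with serum, though your preparations may differ. Both exceed the roughly 43-minute half-time of genome release, so that figure sets no upper limit. Why they do so is uncertain.

1. Choose one antibody, and fix its dilution, exposure and temperature, starting with 1:50 for an hour.
2. Verify that adding it before warming abolishes nearly all foci.
3. Sample control-siRNA cells at 30, 60, 120, 180 and 240 minutes, adding earlier or later points if these fail to bracket half-escape.
4. Stop all arms at the interpolated half-time, normalizing each to its own antibody-free wells.
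5. Repeat the curve whenever the antibody conditions change.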